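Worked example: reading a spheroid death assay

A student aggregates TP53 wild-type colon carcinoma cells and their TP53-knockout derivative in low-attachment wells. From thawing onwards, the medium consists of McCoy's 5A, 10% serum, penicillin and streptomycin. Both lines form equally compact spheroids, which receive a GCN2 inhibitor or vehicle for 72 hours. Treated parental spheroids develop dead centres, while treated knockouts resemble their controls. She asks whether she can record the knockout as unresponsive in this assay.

A hasty verdict of resistance would credit the cells with protection supplied by the medium, if that medium contained Y-27632. This common sphere supplement can suppress the central death that follows GCN2 inhibition. Negatives obtained in it should be repeated in its presence and absence, each with a vehicle control.

Here the recipe includes no ROCK inhibitor, and parental cells die in the same medium. The ordinary reading therefore stands. For each core and rim, calculate corrected dead-cell fluorescence as integrated density − (object area × mean background). Compare each line with its own vehicle, and record that the knockout was not killed at this dose and time.

The pattern fits the apparent need for functional TP53. No starvation step is missing, because compaction itself limits the nutrients reaching the centre. Where drug activity is in doubt, blockade of starvation-induced ATF4 is the check, whereas glutamine restriction gives conflicting outcomes and remains exploratory.

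Evidence in this area is sparse and laboratories disagree, so verify the pattern in any further line you use.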